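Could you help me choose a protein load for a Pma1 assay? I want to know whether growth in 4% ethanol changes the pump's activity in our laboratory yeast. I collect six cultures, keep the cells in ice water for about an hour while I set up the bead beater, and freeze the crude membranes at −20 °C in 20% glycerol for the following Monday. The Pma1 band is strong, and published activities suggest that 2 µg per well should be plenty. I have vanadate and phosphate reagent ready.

Change your schedule before choosing a load. That wait starves the cells, sacrificing roughly 80% of the pump's activity, and storage sacrifices about half of the rest even with glycerol. By Monday you could have a strong band and no detectable Pma1, with oligomycin-sensitive enzymes supplying your entire vanadate response.

1. Set up the bead beater beforehand, break the cells straight after harvest and assay that day. Put aside samples for protein measurement and gels.

2. Give each preparation parallel wells containing no inhibitor, 400 µM vanadate or 40 µM oligomycin. Your fresh, ethanol-free sample is the positive control.

3. Try 10 µg for 60 minutes at 30 °C. Phosphate yield is specific activity × mg × minutes, so each 10 nmol/min/mg gives 6 nmol. Cover 0–100 nmol with standards, including several under 10.

4. Calculate Pma1 as (uninhibited − vanadate) − (uninhibited − oligomycin). Treat anything within replicate scatter as undetectable and make new membranes, since incubating longer also builds background.

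My percentages are rough guides from one yeast lineage. Freeze a spare aliquot and retest it on Monday to learn your own loss.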